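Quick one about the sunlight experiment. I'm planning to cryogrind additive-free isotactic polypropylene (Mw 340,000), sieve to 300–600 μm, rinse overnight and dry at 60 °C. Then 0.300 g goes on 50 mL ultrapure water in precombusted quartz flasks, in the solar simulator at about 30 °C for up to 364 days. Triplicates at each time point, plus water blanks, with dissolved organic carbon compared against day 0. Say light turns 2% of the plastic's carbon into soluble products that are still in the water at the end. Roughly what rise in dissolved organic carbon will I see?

Let's start with how much carbon we put in. Polypropylene's repeat unit is C3H6, so carbon makes up 36 parts in 42, or 85.6% more exactly, and 0.300 g holds about 257 mg. Two percent of that is 5.1 mg, and we are dissolving it in 0.050 L. Since we've specified that these products are still in the water at the end, any carbon lost as carbon dioxide or vapour is already outside the sum.

Now, could a year of soaking add carbon without any help from light? Our water blanks contain no plastic, so they wouldn't tell us. To shift the answer by even a tenth, soaking would have to release about 0.5 mg of carbon, or 10 mg per litre. But we have a high molecular weight hydrocarbon with no bonds to hydrolyse and no additives to leach, and we have already rinsed it. Grinding can leave some radicals and peroxides, but dark oxidation at 30 °C is slow. We would expect very roughly a milligram per litre or less, which is too little to matter. Foil-wrapped flasks would confirm that cheaply.

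We should also ask whether we still have 50 mL after a year. Losing 5 mL would raise the concentration by about 11%, but closed flasks should keep that small, and we can weigh them and correct for any loss.

So we should see a rise of about 100 mg of carbon per litre over day 0, with the arithmetic giving 103 mg per litre, or 8.6 mmol per litre. That is far above an ultrapure water blank, and we may need to dilute the filtered sample about tenfold to fit the analyser's calibration.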